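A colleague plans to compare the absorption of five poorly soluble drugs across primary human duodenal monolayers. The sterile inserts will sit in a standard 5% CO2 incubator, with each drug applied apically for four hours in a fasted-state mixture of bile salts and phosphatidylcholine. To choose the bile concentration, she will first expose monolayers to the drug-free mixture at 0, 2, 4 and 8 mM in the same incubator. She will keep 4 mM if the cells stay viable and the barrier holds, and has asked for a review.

The usual approach is to test bile by itself and reject any harmful dose, and its weakness is that the answer need not carry over to cultures with bacteria and little oxygen. In low-oxygen duodenal co-cultures, a fasted-state dose that is harmless in air can kill most cells when given alone, yet leave the monolayer intact when given with commensals. For such a model, the dose has to be judged in wells containing both.

Her absorption assay, though, uses sterile inserts in an ordinary incubator. The tolerance test reproduces the background that the cells will meet during transport, so damage in the bile-only wells would be a sound reason to reject a dose. Adding bacterial or low-oxygen groups would tell her nothing she needs.

She should proceed as follows.

1. Prepare the four concentrations in the transport buffer, using the bile salt blend and the ratio of salts to phosphatidylcholine intended for the assay.

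2. Apply each to three inserts on one plate, matching the donor and culture age to those planned for the drugs.

3. Incubate for the full four hours in the same incubator, with the same volumes and any shaking that the assay will use.

4. Measure Lucifer Yellow permeability, then stain for live and dead cells. A dead monolayer can look intact, and a leaky one would exaggerate absorption.

5. Compare each dose with the bile-free wells, using acceptance limits set in advance. A dose passes only if both measurements are within those limits.

6. Keep a barrier check in the later drug runs, since a drug can do damage of its own.

The plan is approved as written. She should use 4 mM if it passes the bile-only test, and otherwise step down to the highest lower dose that does.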